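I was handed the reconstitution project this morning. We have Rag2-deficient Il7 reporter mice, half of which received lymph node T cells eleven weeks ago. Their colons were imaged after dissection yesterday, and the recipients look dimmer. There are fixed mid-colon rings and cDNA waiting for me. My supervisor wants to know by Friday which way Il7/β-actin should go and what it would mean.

My first instinct is to say down, but I should work out what each assay counts. Light scales with producer number times activity per producer. The qPCR divides Il7 by a reference that comes largely from the same epithelium, so losing epithelium mostly cancels. I need separate predictions for number and expression.

Number should fall. Surplus IL-7 makes the epithelium hyperplastic, and eleven weeks should be enough for T cells to reverse that. This alone could explain the dimming. I will measure crypt height, producers per crypt and the Ki67-positive fraction.

Expression should rise. IL-7 receptor signaling appears to repress Il7, and T cells consume the ligand. My prediction is therefore modestly higher Il7/β-actin in the dimmer colons.

My key check is to divide the fold change in light by the fold change in producers from this harvest. If, hypothetically, light fell to 0.6 and producers to 0.5, I would get 1.2 and expect a small qPCR increase. Other labs have had mixed results, and the supporting imaging is thin, so I must establish direction and size here.

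To test feedback, I will request Rag-deficient hosts that also lack the IL-7 receptor. They should have no hyperplasia, begin with higher Il7 mRNA and ignore transfer. Our ordinary recipients should climb toward them.

To test consumption, I want receptor-deficient donor T cells, which should leave the hyperplasia in place. I must confirm that they engraft. Mice carrying only naive T cells of irrelevant specificity should resemble our recipients, which would argue against induction by inflammatory cytokines.

My prediction could fail if colitis has added much leukocyte RNA, or if the producers are a small, selectively lost subset. I would expect weaker effects in small intestine or with depleted microbiota. Finally, proving increased transcription would take nascent RNA from sorted producers, and neither current assay tells me how much IL-7 protein is available.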